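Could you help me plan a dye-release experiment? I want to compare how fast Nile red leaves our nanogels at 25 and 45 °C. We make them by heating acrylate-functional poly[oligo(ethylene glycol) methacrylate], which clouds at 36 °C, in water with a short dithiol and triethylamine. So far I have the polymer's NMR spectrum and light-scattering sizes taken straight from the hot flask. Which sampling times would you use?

Before choosing times, establish that you still have particles at 25 °C. Your aqueous preparation can yield small aggregates without effective crosslinks, so apparent release could simply be the carrier dissolving. Measure size and scattering intensity hot, at 25 °C and reheated. You want reversible swelling with a signal that stays above background.

If the particles vanish, remake them with all three ingredients dissolved together in tetrahydrofuran (THF), which probably carries the reagents into the particles as they form. Use 0.5 mg/mL polymer, one mole of 2,2′-(ethylenedioxy)diethanethiol per two moles of acrylate, and catalytic triethylamine. Drip the fresh mixture into three times its volume of briskly stirred deionized water at 70 °C. Continue heating for two hours, vented in a fume hood. Support for these conditions is limited to one polymer, so repeat the cooling test and adjust the loadings if necessary.

Then load the dye into a batch that passes. For a pilot, sample at 0, 0.5, 1, 2, 4, 8 and 24 hours, with uncrosslinked polymer as a control.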